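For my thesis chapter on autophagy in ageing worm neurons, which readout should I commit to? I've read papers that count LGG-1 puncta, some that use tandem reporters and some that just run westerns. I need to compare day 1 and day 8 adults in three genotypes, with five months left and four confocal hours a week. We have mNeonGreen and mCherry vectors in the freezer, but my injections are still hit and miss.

Commit to neuronal GFP::LGG-1 puncta with a flux control, using an existing integrated strain crossed into your genotypes. With five months and unreliable injections, I'd leave the freezer vectors alone. Both mNeonGreen and mCherry can also form foci of their own in neuronal cell bodies, which you could miscount as autophagosomes. Look for the published rgef-1 promoter reporters at the CGC or from the Hansen lab.

Counts alone can't separate more autophagy from stalled clearance, a particular problem at day 8, so plan as follows.

- Spend the first six weeks crossing and piloting a lysosomal block. Bafilomycin A1 usually needs injecting, so try chloroquine feeding, and confirm that it raises neuronal counts in young wild type.
- Image 15 animals per group across three independent cohorts. Three genotypes, two ages and two treatments make 540 animals, or about 45 hours at five minutes each.
- Include the lipidation-defective LGG-1(G116A) reporter at both ages to check for aggregates.
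- Score the same nerve ring region blind, with fixed settings.

Stagger cohorts so both ages share a session, and transfer adults daily rather than using FUdR, which can affect proteostasis.

The tandem mCherry::GFP::LGG-1 reporter is the better choice if your drug pilot fails or you need autolysosome counts, so order it now too. Red puncta build up with age, however, so they don't measure a rate. Skip westerns as the main readout, because whole-worm lysates mostly reflect other tissues. Aim to finish imaging by month four.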